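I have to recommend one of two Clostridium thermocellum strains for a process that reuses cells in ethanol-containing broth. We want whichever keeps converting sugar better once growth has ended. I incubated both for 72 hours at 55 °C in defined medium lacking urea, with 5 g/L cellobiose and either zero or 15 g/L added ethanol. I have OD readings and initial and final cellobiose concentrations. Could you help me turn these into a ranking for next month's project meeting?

I would rerun the comparison before choosing. Urea-free cultures tend to stall after about a day, so your endpoints may rank responses to nitrogen starvation. Ethanol also increases glucose release, making cellobiose disappearance overstate fermentation.

1. Restore the urea and arrest growth through sulfur. Remove sodium sulfate, use 0.01 g/L cysteine, and exchange bulk sulfates for chlorides. Deoxygenate thoroughly.
2. Wash both strains anaerobically and start them at an OD600 of 0.6 to 0.7. Include complete-medium and sugar-free controls.
3. Wait for the plateau, about one doubling later. Then add ethanol to the treated bottles and take your baseline, making sure enough sugar remains.
4. Follow cellobiose, glucose, ethanol, acetate and lactate. The cellobiose actually fermented is the moles lost minus half the moles of glucose gained.
5. Divide that amount per liter by biomass concentration and hours for each interval, since rates fall quickly at 55 °C.

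Favor the strain that sustains higher rates with ethanol, noting that the ranking applies to sulfur-limited cells. The medium has been tried in very few strains, so confirm that both of yours remain active past 24 hours without added ethanol.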